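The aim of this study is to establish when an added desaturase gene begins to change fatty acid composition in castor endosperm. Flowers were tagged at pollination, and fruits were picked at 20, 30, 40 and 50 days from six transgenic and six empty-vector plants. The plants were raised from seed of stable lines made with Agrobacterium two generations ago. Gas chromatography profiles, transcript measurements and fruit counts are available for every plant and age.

Compare transgenic and control plants at each of the four ages, keeping the 20-day and 30-day samples in the analysis.

Young fruits become a problem when Agrobacterium is injected into seeds that must then stay on the plant for about three weeks. Those treated at 20–30 days almost all abort, so such work is done near 40 days, during peak oil synthesis, with 50–60% losses budgeted. These plants inherited their construct, and their seeds developed unwounded until picking. No age restriction or allowance for injection losses is needed.

1. Confirm transgene expression at each age.
2. Express each fatty acid as a percentage of the total, and average fruits within each plant and age.
3. Fit a mixed model with genotype, age and their interaction as fixed effects and plant as a random effect, accounting for any shared line.
4. Report genotype differences by age, with confidence intervals adjusted for the four comparisons.
5. Summarise fruit counts by genotype as a routine check.

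The earliest age with a clear difference will be reported as the first detectable change.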